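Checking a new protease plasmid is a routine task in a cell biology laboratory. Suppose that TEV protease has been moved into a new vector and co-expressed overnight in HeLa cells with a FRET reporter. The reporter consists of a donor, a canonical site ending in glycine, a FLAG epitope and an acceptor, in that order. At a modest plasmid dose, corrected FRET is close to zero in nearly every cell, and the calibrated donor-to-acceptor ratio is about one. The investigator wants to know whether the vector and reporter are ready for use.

The ordinary interpretation applies: the protease is active and has cut essentially all of the reporter. To document this, divide the FRET efficiency with protease by the efficiency without it, using single-cell values corrected for bleed-through and direct acceptor excitation. Subtract the quotient from one to estimate the cleaved fraction, and record it with the dose and the spread between cells.

Overnight expression can fall short when a folded domain immediately follows the site, probably because the enzyme has poor access. Such reporters may remain mostly intact, and replacing the glycine after the cut with methionine can leave them almost uncleavable. In this construct, however, the glycine is present and the FLAG epitope already provides a charged spacer ahead of the acceptor.

The measurements agree with that layout. Uniformly low FRET at a modest dose leaves no sizeable uncut pool to explain, and a ratio near one indicates that the released acceptor persists. No redesign is needed, and the investigator can proceed with the standard overnight protocol.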